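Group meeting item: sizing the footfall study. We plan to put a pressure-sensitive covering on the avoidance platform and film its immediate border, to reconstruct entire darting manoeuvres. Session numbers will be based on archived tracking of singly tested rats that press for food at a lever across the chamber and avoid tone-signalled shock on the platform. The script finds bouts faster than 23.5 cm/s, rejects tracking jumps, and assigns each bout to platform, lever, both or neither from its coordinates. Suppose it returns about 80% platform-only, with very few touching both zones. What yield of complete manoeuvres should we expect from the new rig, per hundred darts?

The tempting estimate is eighty complete manoeuvres per hundred darts, but that depends on what "platform-only" means. With categories of platform, lever, both and neither, it appears to mean that a bout touched the platform zone without touching the lever zone. It need not have stayed on the platform, because the intervening floor has no label of its own.

Tracking jumps are already rejected, and single testing excludes identity swaps or disturbance by another rat. The larger issue is how the animal moves. A rat can leave the lever slowly, accelerate across the grid and brake on reaching safety. Only the portion above 23.5 cm/s becomes a bout, so even a full crossing can be scored as platform-only. As training proceeds, rats may also wait nearer the platform and dash back from partial excursions. The scarcity of bouts touching both zones therefore does not show that the movements are local.

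Geometry points the same way. A typical avoidance platform is no more than about a rat's body length across, leaving little room to accelerate, take several strides and stop. Fast bouts truly confined to it could well be turns or lunges. For real runs, the covering would probably record only the landing or push-off, and the border camera would miss whatever happened farther out.

The expected yield is thus probably far below eighty per hundred, and could be near zero if every footfall must register on the covering. The zone labels cannot supply a firmer number. Before fixing session numbers, extend each archived bout back to movement onset and forward to its stop, then count the runs for which the whole animal remains within the proposed recording area. Size the study on that fraction, or extend coverage along the approach if it is too small.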